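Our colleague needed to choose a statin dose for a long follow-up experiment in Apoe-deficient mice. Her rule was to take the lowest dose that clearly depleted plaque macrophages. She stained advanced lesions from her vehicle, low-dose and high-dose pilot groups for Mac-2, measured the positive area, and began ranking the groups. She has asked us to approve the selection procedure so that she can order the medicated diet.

Most people would start by ranking doses on Mac-2 area, as she did, but that could discard a dose that works. Mac-2 labels only the galectin-3-positive macrophages, whose share is low in advanced plaques and rises under statins. An effective dose can thus leave fewer macrophages with no drop in staining. Before ordering, she should co-stain spare pilot sections for CD68 and galectin-3 and choose the dose on CD68 content. She should report double-positive cells divided by all CD68-positive cells separately for each mouse, as a measure of phenotype.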